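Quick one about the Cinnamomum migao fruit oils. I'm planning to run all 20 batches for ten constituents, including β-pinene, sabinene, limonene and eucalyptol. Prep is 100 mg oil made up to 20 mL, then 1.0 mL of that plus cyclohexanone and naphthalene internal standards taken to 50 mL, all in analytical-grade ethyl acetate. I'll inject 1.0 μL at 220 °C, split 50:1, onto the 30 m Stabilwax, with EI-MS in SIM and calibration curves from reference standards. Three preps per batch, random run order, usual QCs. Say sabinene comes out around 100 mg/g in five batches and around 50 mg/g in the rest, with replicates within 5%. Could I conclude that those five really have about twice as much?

Your detector counts selected ions in a retention window, presumably m/z 93 for sabinene with qualifiers such as 77 and 136, so the question is what else could supply or suppress those ions there. Your dilution gives 0.1 mg/mL oil, hence 5 or 10 μg/mL sabinene and roughly 0.1 or 0.2 ng on column. That is comfortable for SIM and far from overload.

The ethyl acetate is in enormous excess, and even impurities at a few parts per million rival your analyte in mass. However, it elutes well before sabinene on a wax column and, with a molecular mass of 88, does not give those ions. Trace alkylbenzenes could elute nearby, but they give mainly 91 and 106, with very little 93. To create your difference, an impurity would have to mimic 5 μg/mL sabinene in every prep of five particular batches and not in the others. A shared solvent cannot plausibly do that, and a constant background would shrink the ratio and show in your blank.

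The oil's own β-pinene is a more credible rival, because it shares m/z 93, elutes just before sabinene and varies between batches. A 30 m wax column normally separates the pair, though, and your reference standards will show that directly. It would take substantial merging to add 50 mg/g, and you would see a shoulder or shifted qualifier ratios. If the five batches had no extra sabinene, their resolved peaks would simply give the same ratio to internal standard as the rest.

So yes, with the usual retention and ion ratio matches, and both levels inside the calibration range, you can conclude that those five oils contain about twice as much sabinene per gram. A twofold gap is far beyond your 5% scatter or any likely interference.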